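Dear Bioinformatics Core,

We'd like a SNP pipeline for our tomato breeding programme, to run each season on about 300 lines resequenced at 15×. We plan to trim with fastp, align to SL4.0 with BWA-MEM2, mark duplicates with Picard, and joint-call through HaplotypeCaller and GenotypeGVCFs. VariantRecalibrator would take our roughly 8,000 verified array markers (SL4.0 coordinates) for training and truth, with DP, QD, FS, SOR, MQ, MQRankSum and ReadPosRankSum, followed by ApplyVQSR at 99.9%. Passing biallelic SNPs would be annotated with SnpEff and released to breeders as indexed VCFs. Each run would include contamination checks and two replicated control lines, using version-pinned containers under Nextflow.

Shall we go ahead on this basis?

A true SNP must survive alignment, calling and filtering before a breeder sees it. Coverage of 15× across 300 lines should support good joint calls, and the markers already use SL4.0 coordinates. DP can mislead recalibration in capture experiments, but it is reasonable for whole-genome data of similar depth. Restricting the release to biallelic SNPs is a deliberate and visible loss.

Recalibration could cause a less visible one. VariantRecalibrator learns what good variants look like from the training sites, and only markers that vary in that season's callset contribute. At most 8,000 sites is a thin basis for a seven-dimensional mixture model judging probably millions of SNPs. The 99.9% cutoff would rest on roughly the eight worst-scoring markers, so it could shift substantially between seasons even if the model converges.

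Which way would those worst markers push the cutoff? They were verified as polymorphisms, but the model sees only their annotations in these sequencing data. Among thousands of real sites, well over eight could easily be poorly mapped or strand-biased. Training on them makes artefacts look acceptable, and retaining 99.9% of them drags the threshold down. The greater risk is therefore releasing many false SNPs, rather than losing true ones. Replicated controls can share the same systematic errors, and tightening the tranche would not correct the training.

The pipeline should go ahead with the marker list cleaned against each season's raw joint calls. Remove markers with QD below 2, FS above 60, MQ below 40 or SOR above 3, and supply the survivors as both training and truth when recalibrating the unfiltered callset. Several thousand well-called sites should still support the model, but confirm the count and convergence before release.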